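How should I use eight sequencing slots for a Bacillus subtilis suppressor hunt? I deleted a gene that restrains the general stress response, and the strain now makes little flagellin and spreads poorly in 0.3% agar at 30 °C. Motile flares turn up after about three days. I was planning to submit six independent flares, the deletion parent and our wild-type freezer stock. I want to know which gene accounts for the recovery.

Cells at an expanding edge have been selected both for overcoming their defect and for spreading faster generally, and one clone can gain both kinds of mutation within days. General improvements may keep landing in one gene while suppressors are distributed over a pathway. All six flares could thus share a mutated gene that does not explain the recovery, and your freezer stock would give no warning. The key change is to trade two flares for wild type that has experienced the assay.

1. Inoculate independent wild-type and mutant colonies together, using the same agar batch and lighting, for three days at 30 °C. Pick and purify the edges identically, even where the wild type looks unremarkable.

2. Submit four independent escapers, two independent wild-type edge isolates and both unselected parents.

3. Remove each parent's variants from its descendants, and inspect coverage for large deletions. A gene mutated in both backgrounds is a probable assay adaptation, whether or not the substitutions match.

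4. Arrange the remaining changes by operon and pathway before discarding any as passengers. Your deletion should overactivate the stress response, so look for damage to its activators, possibly a different one in each escaper.

5. Resolve doubtful recurrent genes by sequencing just those loci in more wild-type edge isolates. If a fraction f of selected wild-type lineages carry a hit, n controls miss it with probability (1 − f)^n. At f = 0.5, that is 25% for two controls and about 3% for five.

6. Test whether the escapers make flagellin again. Reconstruct the candidate suppressor and shared adaptation, separately and together, in the unselected deletion strain, and introduce the adaptation into wild type. Read the plates early, before new flares develop.

Support for this design is slim and lacks confirmation with rebuilt alleles. It does not tell us how common the problem is in Bacillus or rule out a role for shared mutations, so report candidates until step 6 is done.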